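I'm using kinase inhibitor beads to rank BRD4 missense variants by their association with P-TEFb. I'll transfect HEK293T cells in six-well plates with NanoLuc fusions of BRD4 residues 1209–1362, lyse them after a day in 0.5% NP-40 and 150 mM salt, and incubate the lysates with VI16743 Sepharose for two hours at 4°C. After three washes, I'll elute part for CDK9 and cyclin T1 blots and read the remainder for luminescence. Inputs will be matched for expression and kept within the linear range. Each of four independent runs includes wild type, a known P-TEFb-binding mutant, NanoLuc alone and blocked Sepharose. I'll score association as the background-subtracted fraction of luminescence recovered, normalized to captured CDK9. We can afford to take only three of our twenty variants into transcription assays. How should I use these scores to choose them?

Your score should be a reasonable guide, provided that the light on the beads comes from BRD4 held there by P-TEFb. VI16743 captures many kinases, so the fusion could arrive with another partner or stick to the inhibitor itself, and blocked Sepharose would reveal neither. However, your fragment lacks the bromodomains, which are the obvious sites for direct inhibitor binding, and your known mutant tests both routes. If it falls well below wild type, most of that difference probably reflects P-TEFb association.

Some P-TEFb will stay in the nuclear pellet at 150 mM salt, and some of the soluble pool will be held in 7SK complexes. That may reduce the signal, but the fragment should be largely soluble and every variant faces the same extraction. Matched inputs limit distortion from competition for scarce P-TEFb, while your blots cover uneven kinase capture and loss of cyclin T1. Complexes can also exchange during incubation and dissociate in the washes, so the scores may exaggerate modest affinity differences. That matters little when choosing candidates.

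The fusion could also be clipped, leaving active NanoLuc that counts in the input but washes away. Uniform clipping would cancel against wild type. A substitution that increased it could mimic a binding defect, although I doubt this would be common enough to justify extra work on all twenty.

Go ahead as designed. Express each score relative to wild type within its run, using runs in which the known mutant separates clearly, and take the three variants with the largest losses that hold across runs alongside normal CDK9 and cyclin T1 recovery. Break near ties by consistency, since scores close to background cannot be ordered meaningfully. The transcription assays will then tell you whether weaker association of the fragment matters for BRD4 function.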